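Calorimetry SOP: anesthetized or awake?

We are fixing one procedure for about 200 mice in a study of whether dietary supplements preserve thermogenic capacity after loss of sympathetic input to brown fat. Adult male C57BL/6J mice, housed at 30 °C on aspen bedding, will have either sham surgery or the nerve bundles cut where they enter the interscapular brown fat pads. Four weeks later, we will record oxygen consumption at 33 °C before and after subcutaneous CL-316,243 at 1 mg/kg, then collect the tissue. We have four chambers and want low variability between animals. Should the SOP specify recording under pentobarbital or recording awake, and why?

The strongest objection to anesthesia is that it can suppress the thermogenesis being measured. That would matter greatly for a cold challenge, which requires central control and intact nerves. CL-316,243, however, acts directly on adipocyte beta-3 receptors. Volatile agents such as isoflurane can inhibit the brown adipocyte itself, whereas pentobarbital largely preserves its adrenergic response. Recording at 33 °C also limits anesthetic cooling.

Awake recording has a real cost. Handling, injection and movement raise oxygen consumption unevenly, and stress recruits sympathetic nerves that remain connected to the interscapular pads only in the shams. That could add bias as well as noise. Waiting for mice to settle helps, but 200 animals in four chambers already means fifty runs. Because tissue collection follows immediately, recovery from anesthesia is irrelevant.

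Could the design hide the effect under either procedure? Housing at 30 °C lowers sympathetic drive in the shams and may narrow the surgical difference, while other fat depots will also respond to the drug. Denervation might alter agonist sensitivity too, although 1 mg/kg should be near maximal. These points define the result as whole-animal, drug-stimulated capacity, and keeping the mice awake would change none of them.

The remaining concern is the anesthetic window. The agonist acts for hours, but capacity can be read from the initial plateau, which should be reachable after a short baseline. A mouse that becomes light will inflate that reading, while one that is too deep or overheats may give a falsely low value. Those are manageable with uniform timing and monitoring.

Specify pentobarbital, because it removes movement and stress noise while preserving the direct response to CL-316,243. Report the plateau increase over baseline. Standardize the weight-based anesthetic dose and injection timing, and monitor breathing, movement and body temperature against preset exclusion limits. I am fairly confident this will give lower variability than awake recording.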